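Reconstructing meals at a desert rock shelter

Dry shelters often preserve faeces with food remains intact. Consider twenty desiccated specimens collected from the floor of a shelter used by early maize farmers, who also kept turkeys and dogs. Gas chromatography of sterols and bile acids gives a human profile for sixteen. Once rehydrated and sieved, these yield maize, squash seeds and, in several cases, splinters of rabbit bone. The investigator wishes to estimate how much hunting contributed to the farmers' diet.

The dogs are the important detail. They could have eaten everything on this list, and specimens with human lipid profiles sometimes contain mostly dog DNA among their host reads. Shared food or the eating of human faeces might explain this, although neither explanation has been tested and the frequency of the conflict is unknown. Relying on lipids alone could put a dog's rabbits on the farmers' menu.

Host DNA should therefore be examined in all sixteen. Begin with those containing bone, but continue through the rest, because an ordinary appearance does not establish a human origin.

1. Remove about 0.25 g from the interior of each specimen, using material that has not been rehydrated. Process extraction blanks and floor sediment in parallel.
2. Bead beat for 15 minutes, then digest overnight with proteinase K at 35°C.
3. Centrifuge in binding buffer at 4°C for 6–24 hours, until clear, to remove inhibitors. Purify on silica.
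4. Prepare libraries and shotgun sequence roughly 2–4 million reads from each.
5. Keep reads of at least 24 bases, deduplicate them and assign them by lowest common ancestor against a broad database that includes human, dog, turkey and other livestock.
6. Calculate D/(D+H), where D and H are the dog and human read counts, and report both counts. No threshold has been validated, so interpret the value against the blanks, the sediment and coprolites of secure origin.
7. Confirm that each candidate host's fragments are short and carry terminal C-to-T damage. Consider dog meat and later contamination as other sources, using gut microbiome composition as a further check.

Attribute a specimen when its lipids and authenticated DNA agree. If dog DNA dominates, state the conflict, describe the specimen as possibly canine and omit it from the hunting estimate. If no usable DNA survives, record "human-like lipid profile, producer unconfirmed." Bone in such a specimen shows only that a person or a dog ate rabbit.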